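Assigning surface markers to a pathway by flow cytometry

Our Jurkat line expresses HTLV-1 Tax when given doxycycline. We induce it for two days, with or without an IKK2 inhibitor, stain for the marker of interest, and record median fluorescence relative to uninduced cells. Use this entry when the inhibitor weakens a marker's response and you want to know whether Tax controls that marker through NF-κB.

Compare cultures at equal Tax protein, because inhibiting NF-κB can destabilize Tax in T cells whatever promoter drives it.

1. Quantify Tax by linear-range western in each stained culture. Findings vary between laboratories, so check ours.
2. If Tax drops, titrate doxycycline downward without inhibitor and plot marker induction against Tax, since the relationship may curve.
3. Calculate (inhibited fold change − 1)/(curve's fold change at matching Tax − 1). Near one, depletion could explain everything. Much lower values support an additional NF-κB contribution.
4. Disregard comparisons where the curve approaches baseline, because the ratio becomes unreliable.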